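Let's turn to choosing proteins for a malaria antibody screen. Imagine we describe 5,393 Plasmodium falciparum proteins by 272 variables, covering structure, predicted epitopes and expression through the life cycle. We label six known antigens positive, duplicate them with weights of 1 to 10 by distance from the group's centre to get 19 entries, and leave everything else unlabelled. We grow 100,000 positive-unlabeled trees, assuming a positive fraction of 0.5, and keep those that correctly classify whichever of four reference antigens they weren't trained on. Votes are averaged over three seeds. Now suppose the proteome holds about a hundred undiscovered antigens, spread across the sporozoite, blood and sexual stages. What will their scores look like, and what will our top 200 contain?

Let's start with what separates our positives from everything else. They are antigens, but they are also six particular proteins, each with its own length, repeats and expression timing. Duplication gives us 19 rows but still only six points in 272 dimensions. Many variables will separate those points by accident, and a tree can isolate them in a few splits without learning anything general about antigens.

How much could one protein matter? Spread over three stages, we have about two examples per stage at best. A protein weighted 10 would supply more than half of our positive entries. Swapping one label could therefore remove a whole stage's signature. Growing 100,000 trees with three seeds cancels the algorithm's randomness, but every tree draws on the same six proteins, so this bias survives while the ranking looks reproducible.

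Would the reference filter rescue us? It favours trees that recognise four more particular cases, or merely the same cases if the references are among our six. If a duplicate remains in training, that reference isn't really held out. Either way, once we select trees on the references, their high scores are no longer independent validation.

We also assume that half the proteome is positive, against a supposed truth of about 2%. That tends to inflate scores and can alter splits, so votes aren't probabilities. Correcting it wouldn't supply the missing examples, however.

So we should expect our hundred antigens to have widely scattered scores. Those resembling a heavily weighted positive will score well, while most will overlap the background, especially those from poorly represented stages. Shared features such as signal peptides should give some enrichment over the roughly four expected by chance, but our top 200 will mostly be non-antigen lookalikes and will probably miss most real antigens. Before ordering proteins, we should expand to dozens of positives across all stages, then remove each antigen with all its copies from training and filtering, checking its recovered rank and how much the top 200 changes.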